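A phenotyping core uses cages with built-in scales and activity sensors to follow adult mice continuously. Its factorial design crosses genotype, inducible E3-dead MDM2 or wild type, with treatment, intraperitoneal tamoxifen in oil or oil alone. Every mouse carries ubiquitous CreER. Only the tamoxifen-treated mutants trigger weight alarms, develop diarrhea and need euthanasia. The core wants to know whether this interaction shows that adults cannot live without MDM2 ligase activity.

**Question 1. Do three healthy comparison groups establish that the genotype is lethal?**

No. Every mouse with a switched allele also received tamoxifen and oil in the abdomen. Losing ligase activity lets p53 accumulate, ready for activation, and an injection that normal mice tolerate can then severely injure the gut. Wild types lack the primed p53, as do mutants given only oil, so none of them can reveal harm that requires both conditions. Continuous monitoring records the decline precisely but cannot separate its causes.

**Question 2. What should the core run next?**

It should change the route and keep the dose, because subcutaneous delivery can give comparable recombination while sparing the gut.

1. Obtain protocol approval and pilot a few mutants and Cre-positive wild-type littermates of both sexes.
2. For animals above 20 g, inject 3 mg subcutaneously on day 1 and 2 mg on days 2–4. Volume is dose divided by concentration, giving 150 µL and then 100 µL at 20 mg/mL. Any intraperitoneal comparison must use matching doses.
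3. Rotate sites on the back, look for leaks and review weights daily.
4. Collect tissues 5 and 10 days after the first dose for histology, allele-specific PCR, p53 and p21, ideally with a Cre reporter.
5. Assay plasma lipase, ALT and AST, since scales can miss pancreatic and liver injury.
6. Remeasure recombination at the end, and log late male hernias separately because they occur regardless of genotype.

**Question 3. What would overturn the lethal interpretation?**

Mutants that stay well with equal, lasting recombination would overturn it. Survival with weak switching, or after unswitched cells take over, would not. The route effect rests on few mice carrying one allele, and the responsible part of the injection is unknown, so the core should confirm it in its pilot before scaling up.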